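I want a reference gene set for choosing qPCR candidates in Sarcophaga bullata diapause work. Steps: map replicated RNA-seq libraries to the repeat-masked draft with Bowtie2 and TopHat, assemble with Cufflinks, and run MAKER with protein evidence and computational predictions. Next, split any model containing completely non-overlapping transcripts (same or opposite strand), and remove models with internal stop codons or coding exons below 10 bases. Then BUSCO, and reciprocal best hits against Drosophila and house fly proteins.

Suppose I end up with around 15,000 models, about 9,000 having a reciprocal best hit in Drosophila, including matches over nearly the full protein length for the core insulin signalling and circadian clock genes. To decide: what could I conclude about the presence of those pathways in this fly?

A false claim of presence would require convincing gene models that were not really this fly's pathway genes. One route is mistaken orthology, which BUSCO would not reveal. Kinases and PAS-domain proteins have similar relatives, and a paralogue can become the reciprocal best hit when the true orthologue is missing. However, this is most troublesome with partial, domain-only matches. Nearly full-length reciprocal matches across the core of two pathways, between two higher flies, would require many independent misassignments. Protein-guided annotation cannot invent such matches either, because the coding sequence must exist in the assembly.

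The other route is the clean-up. Splitting models can fragment real genes, while discarding those with very short exons or internal stops can remove genes with genuine microexons or small assembly errors. A good overall completeness score could conceal these losses. They produce missing or truncated models, though, so they would undermine a claim of absence and cannot explain the nearly full-length matches obtained. Likewise, the roughly 6,000 models without a reciprocal hit do not weaken the positive findings.

The supported conclusion is that Sarcophaga bullata possesses orthologues of the core insulin signalling and circadian clock genes, so both pathways are very likely conserved and these models are reasonable qPCR candidates. Whether their expression changes with diapause, or whether they regulate it, remains to be tested. Primers should target exons and junctions supported by the RNA-seq reads, and any expected gene missing from the set should be sought in the unmasked assembly before being considered lost.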